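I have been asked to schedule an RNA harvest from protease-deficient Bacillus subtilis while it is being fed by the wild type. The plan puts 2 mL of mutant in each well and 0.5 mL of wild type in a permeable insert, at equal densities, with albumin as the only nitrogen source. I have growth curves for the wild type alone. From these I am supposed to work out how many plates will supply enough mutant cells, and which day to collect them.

Every cell in connected liquid draws on the digested albumin, but only the wild type pays for the protease. Its solo curves could therefore badly overestimate my harvest.

I need the starting mutant share, using density times volume for each strain: f = DnVn/(DnVn + DpVp), with n for mutant and p for producer. That gives 2/2.5 = 0.8, where neither strain may grow measurably. Extra plates would not fix that. Moving the wild type into the well gives 0.2, which should support both, so I will collect mutants from the inserts.

Before counting plates, I will pilot that layout at several inoculum ratios and albumin concentrations. Findings are mixed across labs, and mixtures of other organisms sometimes catch up with or outyield pure producers. I will allow nine days initially, static at 30°C, and continue until each curve levels off. Wild type facing cell-free medium will separate dilution from suppression, and glutamate pairings should confirm that both strains can grow.

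The pilot will set the harvest day. Cells needed divided by mutant cells per insert that day gives the number of inserts.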